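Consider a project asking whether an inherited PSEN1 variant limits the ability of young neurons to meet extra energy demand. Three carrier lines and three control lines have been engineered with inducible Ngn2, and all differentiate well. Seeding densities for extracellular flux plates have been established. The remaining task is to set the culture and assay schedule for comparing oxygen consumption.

The most consequential choice is the maintenance supplement. Routine B-27 can leave mutant reserve looking normal, probably because its antioxidants relieve the underlying stress.

On removing doxycycline at day 5, give all lines Neurobasal Plus with 2% B-27 minus antioxidants as the primary condition. Include 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Refresh it every third day.

Schedule plates for days 12 and 20. An early negative settles little, since Ngn2 alone may require twenty days to reveal what co-induction of miR-9/9* and miR-124 reveals in twelve.

Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and finally 0.5 µM rotenone and antimycin A. Subtract the residual rate throughout, then express spare capacity as maximal over basal respiration. Verify comparable survival and maturity.

Support for this approach is narrow, and laboratories report differing outcomes, so run a pilot alongside complete-B-27 wells. Describe any shortfall as a susceptibility under lowered antioxidant protection.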